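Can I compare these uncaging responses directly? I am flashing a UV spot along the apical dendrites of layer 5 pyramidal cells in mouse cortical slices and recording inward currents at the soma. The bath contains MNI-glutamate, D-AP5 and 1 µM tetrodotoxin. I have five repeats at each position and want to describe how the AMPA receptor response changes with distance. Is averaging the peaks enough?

Yes, ordinary averaging is suitable. Uncaging maps run low when they depend on presynaptic firing, because parvalbumin interneurons activated by the same flash can suppress excitatory spikes. Your tetrodotoxin blocks action potentials, and you are measuring glutamate acting directly on the patched cell, so silencing interneurons would reveal no hidden input. Subtract the baseline, average the five traces at each position and plot peak current against distance. Keep the early responses, since they are your signal. Hold flash energy constant, and remember that dendritic filtering reduces distal currents measured at the soma.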